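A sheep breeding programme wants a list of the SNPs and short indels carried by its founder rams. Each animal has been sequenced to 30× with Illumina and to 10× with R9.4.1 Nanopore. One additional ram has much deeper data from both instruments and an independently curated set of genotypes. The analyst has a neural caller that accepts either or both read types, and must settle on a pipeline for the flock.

The choice follows from what each added read can contribute.

**Start with sampling.** At depth d, the number of reads carrying one allele of a heterozygote is approximately Poisson with mean m = d/2. The chance of seeing fewer than three is exp(−m)(1 + m + m²/2). That is about one in eight at 10×, but only four in 100,000 at 30×. Extra reads therefore have much to rescue at low depth, and little at high depth except where short reads map badly.

**Now add noise.** Nanopore at 10× gives about five reads per chromosome copy, and R9.4.1 often misreads the lengths of homopolymers and short tandem repeats. So few reads can easily favour a false indel. Training on this mixture does not ensure that a caller disregards them.

**Compare the two effects.** Joint errors equal baseline errors, minus those repaired, plus those introduced. For these rams, repairs are confined to a small part of the genome, whereas vulnerable repeats occur throughout it. Using everything could about triple the error, so Illumina alone is the starting choice.

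**Turn this into a procedure.**

1. Measure both depths, and treat the stronger single platform as the baseline.
2. Combine below roughly 15× Illumina. Otherwise, an overall gain requires about 20× Nanopore at 20× Illumina, or 30× at 30×, and is unlikely at 50× Illumina.
3. Above about 15× Illumina, favour short-read indels. Nanopore near 30× mainly benefits SNPs and duplications. Validate any splicing of callsets separately.
4. Keep the curated ram out of training, thin its reads to flock depths, and call each platform and their combination.
5. Obtain separate SNP and indel F1 scores for the whole genome, homopolymers, tandem repeats and duplications.
6. Since 1 − F1 measures error, form R = (1 − F1 combined)/(1 − F1 baseline). Combine only if R < 1 for the variants the breeders need.

The depth boundaries are approximate human values, and labs disagree about the effect. Let the curated ram decide for your species, caller and chemistry.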